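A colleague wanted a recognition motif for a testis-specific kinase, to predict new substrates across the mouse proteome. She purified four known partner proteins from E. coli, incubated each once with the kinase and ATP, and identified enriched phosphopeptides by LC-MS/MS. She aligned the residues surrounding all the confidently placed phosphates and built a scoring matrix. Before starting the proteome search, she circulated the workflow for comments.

The matrix assumes that this kinase placed every phosphate in the alignment, and nothing in the workflow tests that. Recombinant proteins from bacteria can give well-scored phosphosites when no kinase is supplied. If these formed something like half the input, which is possible, they could blur or distort the motif and every prediction drawn from it. How common this is remains unsettled, as laboratories disagree, so she should measure it for each protein.

The essential repair is a replicated comparison. Each substrate batch needs three or more incubations with ATP alone and as many with ATP plus kinase. Background sites flicker in and out of detection, so deleting the hits from one control would leave many behind. Every tube should receive the same β-casein spike and pass through the same digestion, enrichment, acquisition and search. Controls should go on the column first to avoid carryover.

She should next tally detections by site and condition, merging overlapping peptides. Since a missing identification does not prove absence, she should integrate each phosphopeptide's signal in all runs, express it relative to the spike, and compare the kinase effect with the spread among replicates.

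Sites found consistently with kinase and never in controls can enter the alignment. Those found in both must wait until quantification establishes an increase, and those that stay level must be left out. The control data should accompany each entry.

Sites that strongly influence the motif deserve a radiolabelled ATP assay of wild-type and alanine-substituted protein, with substrate-only and kinase-only lanes. An inactive kinase preparation would expose co-purifying activity, while a tube without ATP would reveal background that was there beforehand.

She can then rebuild the matrix. Poorly covered regions need an independent test before being treated as unmodified. Ranking preferred sites requires occupancy data, and predicted substrates remain hypotheses until examined in cells.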